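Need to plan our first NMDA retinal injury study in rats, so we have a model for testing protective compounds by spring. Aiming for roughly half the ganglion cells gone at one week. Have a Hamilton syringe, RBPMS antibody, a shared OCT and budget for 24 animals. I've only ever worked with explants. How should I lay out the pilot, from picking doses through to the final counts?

I'd run a dose-finding round, then confirm the best dose on a separate day. Expect half loss somewhere around 10 to 20 nmol per eye, though this varies with strain and technique.

1. Use young adults of one strain and sex. Allocate two to practice, four each to 5, 10, 20 and 40 nmol, and six to confirmation. Give NMDA to one eye and vehicle to the other.

2. Learn the injection from an experienced colleague, using dye in spare cadavers first. Lens injury matters because it promotes ganglion cell survival.

3. Make 20 mM NMDA (2.94 mg/mL) in PBS, neutralise, filter sterilise and dilute twofold serially. Injecting 2 µL gives your four doses.

4. Use isoflurane, since ketamine blocks NMDA receptors, with approved analgesia, topical anaesthetic, tropicamide and povidone-iodine. Under a microscope, insert a 33 gauge needle about 1 mm behind the limbus, angled towards the optic nerve. Inject slowly, wait 30 to 60 seconds to limit reflux, then lubricate the cornea.

5. Book OCT at baseline and day seven to measure inner retinal thinning and spot damage. Decide beforehand to exclude lens strikes, major bleeds, detachments and obvious reflux.

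6. On day seven, mark orientation, fix eyes in 4% paraformaldehyde for about an hour, and stain wholemounts for RBPMS, starting around 1:500 for two or three nights at 4°C.

7. Count twelve fields per retina, masked, at three fixed eccentricities in each quadrant. Express mean density as a percentage of the fellow eye, giving one value per rat.

8. Repeat the dose nearest 50% in the last six rats, interpolating if necessary, and use their variability to size the compound study. If even 5 nmol overshoots, use them to test 1 and 2.5 nmol instead.

If you plan to co-inject compounds, use their intended vehicle and final volume in the confirmation round, so you won't need to recalibrate in spring.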